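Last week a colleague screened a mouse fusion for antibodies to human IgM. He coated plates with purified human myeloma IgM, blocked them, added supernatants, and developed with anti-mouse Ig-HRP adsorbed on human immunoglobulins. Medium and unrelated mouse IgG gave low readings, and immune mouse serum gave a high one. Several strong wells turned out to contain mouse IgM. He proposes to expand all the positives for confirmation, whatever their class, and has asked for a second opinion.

Color develops in an ELISA like this wherever mouse antibody stays behind after washing, so its meaning depends on what could have held that antibody. In a sandwich built on polyclonal anti-human IgM, the capture serum itself can hold mouse IgM, even after adsorption on mouse Ig. A broad conjugate may then report every IgM secretor. That arrangement calls for an additional detector that ignores IgM, such as protein G-HRP over an F(ab')2 coat.

His plates, however, were coated with the purified antigen itself. They carry no capture serum, so that route to a false signal does not exist. The IgM wells are candidates on the same footing as the IgG wells, and his proposal is sound. Switching to protein G would only hide IgM binders that he is willing to keep.

He can continue with the ordinary workflow.

1. He should call positives against the negative controls on the same plate, using his usual cutoff. The low medium reading already shows that the conjugate does not appreciably bind the human coat, and the immune serum shows that detection works.
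2. He should move the positive cultures into larger wells and freeze backups promptly, before nonproducing cells can overgrow them.
3. Fresh supernatants should be retested on antigen and on wells with blocker alone, alongside class-matched negative controls. This routine step removes antibodies that stick to plastic or blocking protein.
4. The remaining samples should be compared on a second human IgM and on human IgG. This separates antibodies to the μ chain from those against light chains or features unique to the myeloma protein.
5. He should clone the chosen cultures by limiting dilution, rescreen them, and confirm their isotypes.

The finished clones can then be tried in their intended application, such as staining IgM-positive cells beside an IgM-negative line. The screen needs no redesign.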